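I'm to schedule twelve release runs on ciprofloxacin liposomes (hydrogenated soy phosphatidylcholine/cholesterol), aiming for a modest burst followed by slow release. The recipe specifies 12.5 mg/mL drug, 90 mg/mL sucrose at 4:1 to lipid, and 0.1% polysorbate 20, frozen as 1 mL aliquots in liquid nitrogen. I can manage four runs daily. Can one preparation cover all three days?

The whole timetable rests on an additive-containing mixture surviving freezing, and a protectant alone can't guarantee that. With polysorbate 80, these vesicles agglomerate despite sucrose, for no known reason, and I'd lose all twelve runs together.

This recipe, however, uses polysorbate 20, which like Brij 30 is compatible, under just the conditions known to work. It should give about 15–20% free drug, with the remainder releasing at roughly half the unfrozen rate. That is the profile requested.

One preparation will do. I'll mix it, equilibrate for thirty minutes and freeze twelve aliquots. Each day I'll thaw four at room temperature, each just before its run, then vortex and assay promptly. I'll report them as twelve replicates of a single batch.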